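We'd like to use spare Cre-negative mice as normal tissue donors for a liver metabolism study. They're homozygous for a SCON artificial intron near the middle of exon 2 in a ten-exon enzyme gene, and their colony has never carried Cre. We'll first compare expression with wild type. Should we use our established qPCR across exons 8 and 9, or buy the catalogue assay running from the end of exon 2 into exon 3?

Leaky recombination would worry most people, but it can't arise in a colony that has never had Cre. What these mice do carry is an additional splice donor, active all the time. Such a site can overshoot its intended partner, leaving an RNA with an internal gap and a perfectly ordinary far end.

If SCON's donor joins exon 3, the back half of exon 2 disappears. Your established assay would include those molecules, and you might accept enzyme-deficient livers as normal. An affected allele can skip in a fraction of transcripts without Cre, and in essentially all after recombination. Other labs find some insertions apparently harmless, and the overall frequency is unknown, so yours needs measuring.

Buy the catalogue assay, confirming that its forward primer lies beyond the insertion point, so that skipped messages can't amplify. Run the old one beside it, and express both as percentages of wild type. If the new one reads lower, suspect skipping and use wild-type donors. Should you later use the line for knockouts, count the bases in that back half too. You want a site where their loss shifts the frame and produces an early stop.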